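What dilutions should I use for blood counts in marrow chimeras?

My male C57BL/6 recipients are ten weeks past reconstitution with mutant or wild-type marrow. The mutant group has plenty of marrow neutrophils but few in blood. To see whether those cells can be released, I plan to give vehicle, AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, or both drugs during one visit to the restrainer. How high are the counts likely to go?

Best answer: Dosing both drugs in one handling is the natural choice, but at these amounts it can rapidly kill mice, wild-type controls included. Inject AMD3100 first and leave 20 minutes before the intravenous CXCL1. The same doses have been tolerated that way. Do not premix them or give them back to back.

Support for the lethality is sparse and other labs' findings vary, so check your routes in a small staggered pilot. Set humane endpoints beforehand and stay with the animals after the second injection. Distress means stopping and rethinking dose, route and interval.

Give every group two injections, substituting vehicle as needed, and call the second time zero. Bleed before dosing and hourly for three hours.

In controls, anticipate about eight times baseline with one drug and 10 to 14 times with the staggered pair. That is roughly additive, so dilute combination samples about twice as much. Mutants with excessive retention might barely respond to either drug yet rise around 40-fold with both. Show absolute counts alongside each animal's count divided by its baseline, because low starting values exaggerate ratios.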